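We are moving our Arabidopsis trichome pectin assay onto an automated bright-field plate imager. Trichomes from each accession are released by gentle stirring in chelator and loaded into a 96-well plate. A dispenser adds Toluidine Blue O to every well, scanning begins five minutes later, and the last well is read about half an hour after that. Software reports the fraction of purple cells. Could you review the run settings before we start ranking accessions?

Insert a dark hold of at least one hour before scanning. Five minutes suits bead-vortexed trichomes, but stirred ones are mostly still pale then, probably because their less damaged walls slow dye entry. Your schedule would undercount positives and could make later wells look richer in pectin simply because they stained longer.

Load 20 µL of cells in phosphate-buffered saline using wide-bore tips, dispense 20 µL of 0.02% (w/v) aqueous dye, and cover the plate. The evidence for an hour is qualitative, so first read pilot wells at 5, 30, 60 and 120 minutes. Set the hold where every accession has reached its plateau, and stagger dispensing to match the read order. Add a brief rinse if background color confuses the software, and have it report pinkish purple, faint and clear objects separately.

Reserve wells for vortexed cells to verify the reagent, without treating them as a pectin standard. Run parallel Ruthenium Red wells too. If those are red while Toluidine Blue stays pale, adjust the staining. Send accessions that remain weak in both for chemical confirmation.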